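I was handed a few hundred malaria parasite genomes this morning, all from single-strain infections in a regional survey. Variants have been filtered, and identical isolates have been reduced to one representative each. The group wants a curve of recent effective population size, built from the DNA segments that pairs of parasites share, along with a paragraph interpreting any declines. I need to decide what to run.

Siblings may remain. Their segments, younger than 1.5 generations, can help produce an IBDNe dip near generation 20 despite accurate calling. Deleting those segments greatly reduces simulated dips, but I cannot date mine. I'll divide each pair's shared length by map length and rerun after pruning at thresholds reaching below 0.25, remembering that overpruning inflates recent estimates. I'll keep the 2 cM minimum, since raising it retains relatives and harms older estimates. Pruning is unvalidated and labs disagree, so I'll check it in matched simulations and call any dip a possible artifact.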